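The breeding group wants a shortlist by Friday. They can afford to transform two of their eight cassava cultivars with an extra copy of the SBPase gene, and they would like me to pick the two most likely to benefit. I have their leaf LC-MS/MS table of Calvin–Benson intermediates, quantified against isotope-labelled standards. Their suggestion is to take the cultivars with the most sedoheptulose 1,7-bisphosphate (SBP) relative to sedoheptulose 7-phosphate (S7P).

That ranking works only if the SBP belongs to the cycle. In cassava, roughly half the signal can stay unlabelled in ¹³CO₂. It may be an idle pool or a lookalike compound, and their standards would expose neither. I could end up selecting whichever plants hold the most inert material. Halving every value won't help, because nobody knows whether cultivars share the same fraction.

So I need leaves of all eight fed ¹³CO₂ at ambient concentration, under growth light and temperature, and freeze-clamped unshaded between ten seconds and an hour. After correcting for natural abundance, I'll read each compound's wholly unlabelled fraction, m₀, at the plateau. Provided the other intermediates label well, I'll take f ≈ 1 − m₀ and rank on (SBP × f_SBP)/(S7P × f_S7P), with the raw ratio alongside. This assumes the working pool turns over fully and the rest never labels.

For Friday, I can check whether any cultivar still stands out with SBP removed, and mark the ratio ranking as unvalidated. Even corrected, it only nominates candidates. Showing a benefit means altering SBPase activity and measuring assimilation.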